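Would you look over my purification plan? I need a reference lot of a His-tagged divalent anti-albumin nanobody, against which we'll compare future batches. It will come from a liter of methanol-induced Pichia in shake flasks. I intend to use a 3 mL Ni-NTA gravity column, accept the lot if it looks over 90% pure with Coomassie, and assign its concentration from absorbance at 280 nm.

An imidazole wash followed by a Coomassie gel is the standard routine, but it can pass a nanobody that is still strongly yellow. Material from methanol-induced Pichia can carry a pigment through that wash, and the gel counts only protein impurities. Whether the pigment harms activity is unsettled, but it makes your purity figure misleading and may push up your assigned concentration.

Ordinary stronger measures disappoint in practice. The color persists through 1 M NaCl, anion exchange and 1% Triton X-100, and fades only somewhat with 1% Empigen. The reagent that clears it is lauryldimethylamine N-oxide, or LDAO, applied before elution.

Start with a base buffer of 20 mM Tris and 150 mM NaCl at pH 8.0. Load your clarified supernatant, then wash with 60 mL of base buffer plus 20 mM imidazole. Follow with the essential addition, 60 mL of base buffer plus 1% LDAO. Each of those is 20 column volumes. Rinse with 90 mL of base buffer, which is 30 volumes, and release the nanobody with 300 mM imidazole in the same buffer. The protein comes off colorless, and you won't noticeably reduce your yield.

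Keep the gel, and add a spectrum blanked against elution buffer to your acceptance criteria. Pigment appears as a broad hump near 400 nm, whereas treated material has no detectable signal between 350 and 500 nm. If you compare yields with an untreated sample, go by band intensity.

Test albumin binding too, as you would for any reference lot. The wash is proven on divalent fusions made this way, while retained binding has been shown for one. The rinse leaves an unknown amount of LDAO, so have that measured if your assays are affected by detergent.

Once the lot passes the gel, spectrum and binding test, assign its concentration and freeze your aliquots.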